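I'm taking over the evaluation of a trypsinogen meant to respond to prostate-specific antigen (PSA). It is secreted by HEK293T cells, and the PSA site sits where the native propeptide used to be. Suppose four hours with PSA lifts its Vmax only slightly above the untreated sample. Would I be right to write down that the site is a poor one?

I couldn't conclude that yet. Losing the acidic propeptide can itself leave activated trypsin much weaker, so I might be blaming the site for its scaffold. I need the whole propeptide back, between the signal peptide and the PSA site, accepting that enterokinase will then activate the protein too. With identical C-terminal tags and equal protein, I'll compare both versions for cleavage and activity over 24 hours, with and without PSA. The site stays on our list for now, and if both fail I'll test it as a free peptide.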